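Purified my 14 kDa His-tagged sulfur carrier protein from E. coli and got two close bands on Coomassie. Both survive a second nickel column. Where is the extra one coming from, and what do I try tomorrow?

My best bet is that both bands are your protein, since both rebind nickel. If it's a ThiS, MoaD or Urm1 type, host enzymes may modify the C-terminus, but thiocarboxylation adds only 16 Da and shouldn't normally split an SDS gel band. I'd consider these causes, in order:

1. Proteolysis has trimmed the untagged end. Prepare it cold and quickly with protease inhibitors, and try a shorter induction. This matters because losing a terminal diglycine kills activity.
2. An internal disulfide is giving a faster band, if you have at least two cysteines. Fresh reductant fixes that.
3. A second start site or an uncleaved signal peptide is giving two lengths, particularly with a C-terminal tag. Check the construct and remove the offending site.
4. A host protein is copurifying. Wash with 30 to 40 mM imidazole, then use ion exchange.

Tomorrow, run samples heated with and without fresh 100 mM DTT on a Tris-Tricine gel, alongside induced cells boiled directly in sample buffer, and blot a duplicate for His. Collapse with DTT means oxidation. Two His-positive bands confirm both are yours, and a lower band absent from boiled cells points to clipping during purification. A His-negative band suggests a contaminant or lost tag.

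If it remains unclear, get an intact mass, which will locate a cut or reveal an adduct.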